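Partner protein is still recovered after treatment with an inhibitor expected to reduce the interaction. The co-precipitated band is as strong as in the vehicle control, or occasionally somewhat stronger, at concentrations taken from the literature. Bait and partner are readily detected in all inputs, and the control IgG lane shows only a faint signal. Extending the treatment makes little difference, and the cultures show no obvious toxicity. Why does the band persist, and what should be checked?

The likeliest explanation is that the inhibitor blocks activity without disrupting binding. Many inhibitors leave the binding surface intact, and some preserve a complex by preventing the phosphorylation or nucleotide turnover that releases the partner. That could explain the occasionally stronger band, although small increases are within normal co-IP variation. If the compound is a proven interface blocker, start with washout instead.

- Check whether activation normally assembles or separates this pair with a short time course without drug, such as 0, 1, 5 and 10 minutes. Then compare vehicle and inhibitor with and without the relevant stimulus, adding the drug first. If resting binding matches and stimulation weakens the band only in vehicle, the drug is blocking release, either at the complex or upstream. Check that receptor activation is intact.
- A reversible inhibitor may wash out, allowing the complex to re-form after lysis, although differences established in cells can survive the IP. Keep it in the lysis and wash buffers at the treatment concentration, and shorten the IP to one or two hours at 4 °C.
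- The published dose may not engage the target in these cells. Test fresh stock from about one tenth to ten times that dose against an independent readout, such as substrate phosphorylation, while watching viability. Longer treatment will rarely compensate for too little free drug.
- The assay may conceal a decrease. Run a twofold dilution series of the eluate to check for saturation, and normalize partner to recovered bait across three experiments.
- Another protein or nucleic acid may bridge the pair even when direct contact is lost. Try Benzonase if either binds DNA or RNA, and compare washes containing 150 and 300 mM NaCl.

The quickest next experiment is to compare vehicle, drug in cells only, and drug present throughout, with the functional readout measured in the same samples. If the cells are stimulated before lysis, include resting samples too. Loss of binding only with drug throughout points to reassociation. An unchanged functional readout points to the dose or stock.

If function is inhibited and binding still persists, test the pair in intact cells by NanoBRET or proximity ligation, ideally alongside a binding-defective mutant. Persistence there would support reporting that the compound inhibits without dissociating the complex.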